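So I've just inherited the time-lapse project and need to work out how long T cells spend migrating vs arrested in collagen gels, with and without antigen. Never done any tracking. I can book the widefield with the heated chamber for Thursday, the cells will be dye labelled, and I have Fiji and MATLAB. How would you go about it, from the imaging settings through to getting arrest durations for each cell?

I'd image every 30 seconds for an hour, track with TrackMate in Fiji, and call arrests from speed in MATLAB. Treat Thursday as a pilot, and try a spare gel beforehand if you can.

Label with about 0.5 to 1 µM CellTracker or CFSE, and embed at roughly 1 to 2 million cells per ml in 1.5 to 2 mg/ml neutralised collagen. T cells need antigen presented to them, so include peptide-pulsed presenting cells in a second colour, with unpulsed ones as your control. Keep gels thin, let them set for 30 to 45 minutes at 37 °C, then add warm medium.

Preheat the chamber for at least an hour, because cold cells slow down and warming causes drift. Use CO2 or HEPES, a 10x objective, 2 by 2 binning and the lowest light that shows the cells clearly. Take a small stack, around 100 µm in 10 to 15 µm steps, staying clear of the glass. Alternate between conditions in the same run, with two or three fields each if the interval allows. Control cells should move at roughly 5 to 15 µm/min, and progressive slowing suggests light damage or temperature trouble.

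In Fiji, check the pixel size and frame interval, correct any drift, and make a maximum projection. This gives 2D speeds, which is fine for the comparison. Start TrackMate with the LoG detector at 10 µm diameter and the simple LAP tracker with 15 µm linking and two-frame gap closing. Inspect the overlay, then export the spots table.

In MATLAB, keep tracks longer than ten minutes and define arrest as speed below 2 µm/min for at least two minutes, checking that against the movies in case jitter breaks up real stops. Each consecutive run gives one arrest duration. Also report each cell's fraction of time arrested. Arrests touching either end of a track are only minimum durations, so flag them, and film longer if they're common. Exclude dead cells, and repeat with three independent preparations.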